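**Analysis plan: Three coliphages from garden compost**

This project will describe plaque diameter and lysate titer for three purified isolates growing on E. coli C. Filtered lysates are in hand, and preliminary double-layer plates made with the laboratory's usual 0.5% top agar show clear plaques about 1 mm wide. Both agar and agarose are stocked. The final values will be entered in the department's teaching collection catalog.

**Overlay.** The default will be 0.3% bacteriological agar above a 1.5% base. Preliminary titers will be excluded because conventional overlays can read severalfold low. Agarose will not be substituted, as equal low concentrations can cut diameters by half or more and depress counts. These expectations rest on limited evidence and will be verified for each isolate.

**Design.** Each of three independent trials will split one dilution series among duplicate 0.2%, 0.3% and 0.5% agar overlays. Any isolate with a genome above 200 kb will also be tested in 0.15% agarose. Host density, layer volume and incubation will remain constant. Plates will set level at about 20 °C for 30 minutes, extended for the weakest gels.

**Measurements.** Isolated plaques will be sized from photographs containing a ruler. Titer will equal the count divided by the product of milliliters plated and dilution.

**Decision rule.** We will plot log titer against concentration and select the softest reliably setting overlay on the plateau that keeps plaques distinct. Catalog entries will state that recipe. The plateau indicates best recovery under our conditions, without proving complete detection.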